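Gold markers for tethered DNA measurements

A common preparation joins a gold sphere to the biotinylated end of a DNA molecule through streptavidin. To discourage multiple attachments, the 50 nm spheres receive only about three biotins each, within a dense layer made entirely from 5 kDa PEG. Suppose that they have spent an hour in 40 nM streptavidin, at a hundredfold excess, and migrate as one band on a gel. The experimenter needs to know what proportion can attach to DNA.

Shorten the background PEG to 3 kDa while leaving the biotin tether at 5 kDa. In a layer of uniform nominal length, scarce biotins are mostly submerged, and association constants may be just 10²–10³ M⁻¹s⁻¹. Surplus protein and a tidy band can therefore accompany largely unloaded spheres.

Judge each washed batch by its initial capture rate on immobilised biotin, relative to an equal concentration of saturated spheres with the shorter background. Assuming proportional capture, mean loading m is that ratio times the saturated loading, here three at most. Approximately 1 − exp(−m) of the spheres carry protein.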